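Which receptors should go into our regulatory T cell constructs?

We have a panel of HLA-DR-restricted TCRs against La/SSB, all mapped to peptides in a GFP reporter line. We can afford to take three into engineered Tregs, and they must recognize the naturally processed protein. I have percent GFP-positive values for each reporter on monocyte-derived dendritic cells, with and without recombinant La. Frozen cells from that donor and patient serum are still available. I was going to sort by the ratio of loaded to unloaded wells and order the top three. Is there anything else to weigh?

Before ordering, test HLA blockade on the unloaded dendritic cells and repeat the assay with monocytes or blood mononuclear cells (PBMCs). Dendritic cells make La and may already display some of its peptides. A TCR that sees one can fire in both wells and score a ratio near one, so your ranking could bury just the kind of receptor you want.

1. Prepare all presenters from your HLA-matched donor. Dendritic cells should be most sensitive, but the others may have lower baselines.
2. Preincubate La for an hour with purified, high-titer anti-La patient IgG. Start at final concentrations of 2 µg/mL protein and 20 µg/mL IgG, and titrate these complexes at that ratio.
3. Alongside complexes, include reporter alone, unloaded presenters, free La, patient IgG alone, La with healthy IgG, cognate peptide, and an irrelevant TCR.
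4. Give both unloaded and complex-loaded presenters anti-HLA-DR or its isotype, each at 10 µg/mL.
5. Load dendritic cells during overnight LPS maturation. Then culture 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 PBMCs.
6. For each TCR and presenter, calculate loaded minus unloaded, and unloaded with isotype minus unloaded with blockade, in percent GFP-positive cells. Base cutoffs on replicate variation and the irrelevant TCR.

Shortlist receptors with a blockable increase after loading. Also keep those with a high, blockable unloaded signal, and judge their response to added La on the quieter presenters. GFP without any presenters suggests tonic activity. Blame poor processing for a peptide-only response only when baselines are low and the complexes activate another reporter.

Too few TCRs have been examined to say how often endogenous display matters. Blockade also leaves alloreactivity and cross-reactivity open, so before committing to a high-baseline receptor, test further donors sharing only the restricting allele and knock down La in the presenters.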